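Mixing knockout and wild-type B cells in one mouse is meant to reveal what a gene does under identical conditions. But vigorous knockouts can slow their neighbours' division, so the gap overstates the knockouts' own gain.

Protein interaction screens divide luciferase signals by expression controls. Background can grow more slowly than that divisor, so abundant proteins score too low. Both methods trust a baseline that behaves otherwise than assumed.

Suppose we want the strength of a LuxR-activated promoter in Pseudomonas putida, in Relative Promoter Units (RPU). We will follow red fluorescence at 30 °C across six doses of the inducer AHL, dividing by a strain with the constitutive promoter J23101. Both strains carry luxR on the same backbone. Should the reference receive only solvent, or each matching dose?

Matching exposes the baseline to the treatment, and any response it makes gets credited to the sample.

| Case | Baseline | Departure | Error |
|---|---|---|---|
| B cells | Wild-type neighbours | Divide less | Gain overstated |
| Screen | Expression controls | Outpace background | Binding missed |
| RPU | Dosed J23101 | May weaken | Strength overstated |

The screen needs a fitted correction, whereas here we can simply withhold the treatment.

Choose solvent. In E. coli, LuxR plus AHL can repress J23101, inflating RPU about 4.5-fold at 20 μM. In P. putida this is only a suspicion, so test J23101 with and without LuxR, each with and without AHL. A drop requiring both, while another promoter such as PlacIQ holds steady, would indicate specific repression. Keep those cultures for diagnosis, and divide every test dose by the same solvent-only reference.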